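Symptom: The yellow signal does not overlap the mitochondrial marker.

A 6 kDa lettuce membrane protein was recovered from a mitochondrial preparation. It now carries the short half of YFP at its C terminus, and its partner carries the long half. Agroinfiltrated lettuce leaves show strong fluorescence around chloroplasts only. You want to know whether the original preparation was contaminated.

Possible cause: The tag may be blocking mitochondrial targeting while leaving plastid delivery intact. Even the short fragment can interfere, and strong fluorescence does not rule this out. These images cannot establish contamination.

First remedy: Exchange the fragments between the proteins. Run the old and new pairings side by side, each with mitochondrial, plastid and any other candidate markers. Include negative and single-fluorophore controls.

Further checks: Move the small protein's tag to its N terminus, even if the exchange changes nothing, because both fragments might block the same signal. Begin at a combined OD600 near 0.3, view live tissue after three days, and try lower and higher densities. Suitable levels in lettuce must be found by testing. Also view each protein alone as an intact fluorescent fusion.

Interpretation: If mitochondria appear in some arrangements, look for basic residues beside the transmembrane segment. Mutate them with the tag on the far end. Losing mitochondrial signal again supports masking. Record every arrangement, and immunolocalize the untagged protein before dismissing the preparation.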